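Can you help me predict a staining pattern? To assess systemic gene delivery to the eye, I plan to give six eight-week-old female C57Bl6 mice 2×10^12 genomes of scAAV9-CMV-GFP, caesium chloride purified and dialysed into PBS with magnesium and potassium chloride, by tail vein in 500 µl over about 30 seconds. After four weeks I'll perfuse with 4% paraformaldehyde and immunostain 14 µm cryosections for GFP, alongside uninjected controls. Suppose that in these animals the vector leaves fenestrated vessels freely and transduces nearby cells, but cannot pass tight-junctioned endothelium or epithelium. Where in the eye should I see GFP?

Let's start at the leaky vessels, chiefly the choriocapillaris and ciliary capillaries. Retinal and iris vessels are tight. The retinal pigment epithelium (RPE) has its junctions near the apical side, so vector crossing Bruch's membrane can enter its basal surface without reaching photoreceptors. Likewise, the pigmented ciliary epithelium lies on the blood side of the junctions in the non-pigmented layer.

Could our injection force those barriers? We are adding roughly a third of the blood volume, but hydrodynamic delivery uses about four times as much within seconds, so widespread retinal leakage is unlikely. Dialysis should leave too little caesium to matter.

Could the tissue mislead us? Melanin absorbs light, while fixed RPE and outer segments autofluoresce. That could obscure weak expression, so we should use a far-red secondary and compare uninjected eyes at identical settings.

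We should therefore see GFP in the choroid, RPE (probably patchily), ciliary stroma and pigmented ciliary epithelium, with some in adjacent sclera and any attached extraocular muscle. The neural retina, lens and central cornea should be essentially negative, and the iris largely so. A little labelling at the optic nerve head is possible, because choroidal fluid can reach it without crossing tight junctions.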